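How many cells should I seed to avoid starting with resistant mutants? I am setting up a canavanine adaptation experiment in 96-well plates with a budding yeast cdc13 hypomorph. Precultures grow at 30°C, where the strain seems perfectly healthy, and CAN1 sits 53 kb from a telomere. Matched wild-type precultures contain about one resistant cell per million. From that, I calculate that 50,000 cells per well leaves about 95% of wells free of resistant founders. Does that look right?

The arithmetic is right, but the wild-type frequency is probably too low for this strain. A healthy-looking capping mutant can include cells that resect over 70 kb inward. The exposed strand is hypermutable, and near 50 kb you should allow for about four times the usual mutation rate.

The fraction of wells without a resistant founder is exp(−nf), where n is cells seeded and f is resistant frequency. Taking f as roughly 4 × 10⁻⁶ gives exp(−0.2), or only 82%. To keep 95%, seed about 12,000 cells.

Treat that as provisional, because the multiplier comes from one allele on one arm. Grow twelve or more cultures of each strain at 30°C to your intended preculture size, and select at 23°C. Use the mutant's median frequency in n = 0.051/f. Also plate a sample of each real preculture to catch jackpots.

Preculturing at a fully permissive 23°C should avoid the initial excess, although it will return in wells grown at 30°C. Moving CAN1 well past 90 kb should remove it at both stages.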